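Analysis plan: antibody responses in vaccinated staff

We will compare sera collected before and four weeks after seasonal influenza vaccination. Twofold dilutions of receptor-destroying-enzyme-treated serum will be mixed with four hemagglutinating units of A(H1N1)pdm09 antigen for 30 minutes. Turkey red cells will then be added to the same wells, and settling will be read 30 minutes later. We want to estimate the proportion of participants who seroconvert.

Exposure timing needs attention when virus goes on multiplying after antibody has been removed. In multicellular focus assays on MDCK-SIAT1 cells, for example, withdrawing a particular stalk antibody after adsorption makes it look several times less potent against some influenza viruses. Here the serum stays in the well until reading, and red cells support no viral replication. A single preincubation is sufficient, and the titer can be interpreted directly as inhibition of agglutination by the added antigen.

Each run will include an antigen back-titration, a positive reference serum, red-cell-only wells and serum controls without antigen. Paired samples will share a plate. The titer will be the reciprocal of the highest dilution that completely inhibits agglutination, with values below 10 assigned 5 for geometric means.

Seroconversion will mean a rise from below 10 to at least 40, or a rise of fourfold or more from a baseline of at least 10. We will report that proportion with a 95% confidence interval, using the standard hemagglutination inhibition protocol unchanged.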